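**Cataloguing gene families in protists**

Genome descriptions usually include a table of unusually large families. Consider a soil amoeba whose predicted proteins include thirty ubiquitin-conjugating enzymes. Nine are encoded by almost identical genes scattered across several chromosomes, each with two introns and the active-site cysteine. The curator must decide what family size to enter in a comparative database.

Before entering thirty, establish what was copied. One host-like gene in a large DNA virus integrated nine times looks like nine paralogs, even down to introns and catalytic residues. Align the flanks, extend their consensus to the ends of the shared sequence, and search it for viral polymerase, capsid and envelope genes. Estimate the unit's copy number by dividing its total nonoverlapping matched length in the assembly by its own length. If the unit is viral and numbers about nine, confirm that each gene lies inside it, then list those genes separately from the host family.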